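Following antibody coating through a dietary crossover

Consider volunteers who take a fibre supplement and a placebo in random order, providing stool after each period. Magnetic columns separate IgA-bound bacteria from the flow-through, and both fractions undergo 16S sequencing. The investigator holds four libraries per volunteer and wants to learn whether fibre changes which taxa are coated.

Using volunteers as their own controls does not cancel technical differences between visits. One such difference is the relative sequencing depth of the bound and unbound fractions, which can affect coating scores even after equal rarefaction. A plausible but unproven explanation is that subsampling cannot recover variants already lost from a shallow library.

For every visit, therefore, record d = log2(bound reads / flow-through reads) from the raw totals, and plot it by treatment and batch. Only then rarefy, filter sparse taxa, and calculate index = −(log pos − log neg) / (log pos + log neg), where pos and neg are bound and unbound relative abundances plus a pseudocount.

Fit index ~ treatment + d + period + batch for each taxon, with a random intercept for volunteer. Test the coefficient of d, control the false discovery rate, and bootstrap whole volunteers to confirm hits.

Present treatment estimates with and without d. Fibre might truly alter column yield, so compare d with cell counts. When the treatments share little of its range, regression cannot distinguish diet from depth.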